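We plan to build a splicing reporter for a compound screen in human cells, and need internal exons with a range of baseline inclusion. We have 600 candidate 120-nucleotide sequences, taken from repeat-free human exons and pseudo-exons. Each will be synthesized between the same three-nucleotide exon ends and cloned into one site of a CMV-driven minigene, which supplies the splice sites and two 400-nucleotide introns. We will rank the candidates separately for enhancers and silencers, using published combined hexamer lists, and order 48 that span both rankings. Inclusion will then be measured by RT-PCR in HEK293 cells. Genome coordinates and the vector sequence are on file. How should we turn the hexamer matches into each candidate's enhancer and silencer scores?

Every candidate is 120 nucleotides long and gains the same three nucleotides at each end, so the spliceosome will see a 126-nucleotide exon between identical splice sites and introns. Raw counts and densities will therefore give the same ranking. The genomic flanks will be absent, so the coordinates add nothing to the score.

A hexamer match only records six letters that a regulatory protein might bind. Overlapping matches can count one purine-rich site several times, but a longer run also plausibly offers more ways to bind. Repeats would inflate the counts most, and they have been excluded. Merging overlaps or inventing weights would add assumptions without an obvious gain. Duplicate entries in a combined list are easily removed.

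The joins create six windows that the bare insert lacks, and these differ among candidates, so they belong in the count. Base composition will correlate with both scores, but it is partly how these elements work, and correcting for it would discard useful signal. Folding may hide some sites, which should add scatter without defeating a selection meant only to span a range.

The RT-PCR will report the abundance of products of particular sizes, which can change for reasons other than enhancers and silencers. A splice site inside an insert could divert transcripts into a shorter product, although that should usually be visible on the gel. A stop codon, more likely in pseudo-exons, could trigger decay of the included form and mimic skipping if the minigene is translated through that exon. Neither possibility changes how hexamers should be counted.

I would slide a six-base window one base at a time along the sense strand of each assembled exon, counting all enhancer matches and all silencer matches separately across the 121 windows, overlaps included. Before ordering, I would check the vector's reading frame and replace picks carrying stops likely to trigger decay. I am fairly confident that these simple counts will deliver a useful spread of inclusion, though much less sure of any individual exon's value.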